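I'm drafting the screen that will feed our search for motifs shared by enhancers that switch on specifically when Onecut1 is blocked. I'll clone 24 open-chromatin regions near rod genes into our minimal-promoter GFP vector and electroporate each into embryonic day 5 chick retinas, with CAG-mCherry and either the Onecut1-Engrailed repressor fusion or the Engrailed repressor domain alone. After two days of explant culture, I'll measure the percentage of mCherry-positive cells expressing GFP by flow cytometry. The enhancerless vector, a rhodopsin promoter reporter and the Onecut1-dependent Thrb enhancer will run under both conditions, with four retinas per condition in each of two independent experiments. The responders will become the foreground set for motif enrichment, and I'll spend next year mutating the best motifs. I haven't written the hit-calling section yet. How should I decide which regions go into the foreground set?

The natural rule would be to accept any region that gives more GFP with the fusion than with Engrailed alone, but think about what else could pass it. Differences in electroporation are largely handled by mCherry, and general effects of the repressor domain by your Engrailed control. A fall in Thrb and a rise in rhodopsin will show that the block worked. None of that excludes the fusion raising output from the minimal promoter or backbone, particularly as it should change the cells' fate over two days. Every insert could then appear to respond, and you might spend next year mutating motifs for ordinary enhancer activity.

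Which of your controls would show that happening? Suppose the fusion doubled every reporter's output. The enhancerless vector might remain below the GFP gate, while a modestly active enhancer pushed many more cells across it. Thrb and rhodopsin have their own reasons to move. Nothing in the design tells you how an ordinary, irrelevant enhancer behaves, and a fixed fold cutoff would only be a guess at that.

I would therefore add a few enhancers from unrelated retinal cell types, cloned into the same vector and run with both the fusion and Engrailed alone. Choose ones with no known dependence on Onecut1 and with clear but unsaturated signal at harvest, so that they have room to rise.

For each candidate, divide its fold change by that of these references. Put it in the foreground only if it increases and the confidence interval for that ratio, adjusted for 24 comparisons, lies above one in both experiments. Report smaller rises as indistinguishable from background. You may lose some weak true responders, but the remaining set will better justify a year of mutagenesis.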